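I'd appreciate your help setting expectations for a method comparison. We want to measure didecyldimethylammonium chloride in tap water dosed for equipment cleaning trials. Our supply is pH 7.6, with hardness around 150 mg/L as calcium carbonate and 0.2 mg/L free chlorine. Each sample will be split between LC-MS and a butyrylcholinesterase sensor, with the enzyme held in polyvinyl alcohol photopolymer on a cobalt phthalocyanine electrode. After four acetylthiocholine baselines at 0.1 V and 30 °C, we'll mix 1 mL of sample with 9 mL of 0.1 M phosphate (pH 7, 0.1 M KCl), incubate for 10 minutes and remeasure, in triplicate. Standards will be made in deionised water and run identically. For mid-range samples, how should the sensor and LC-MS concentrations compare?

The sensor measures the fraction of enzyme activity lost to the biocide, through a fall in thiocholine oxidation current. Tap water could bias that if it changed the conditions in the cell, but your tenfold dilution leaves only about 0.15 mM hardness ions in 100 mM phosphate and 100 mM KCl. The buffer therefore sets pH and ionic strength for samples and standards alike. Chlorine falls to at most 0.02 mg/L, too little to compete appreciably with mid-range inhibition.

The two methods should agree within ordinary sensor precision, roughly 10–20%, with no substantial offset from the tap water. Deionised-water standards are suitable for this comparison.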